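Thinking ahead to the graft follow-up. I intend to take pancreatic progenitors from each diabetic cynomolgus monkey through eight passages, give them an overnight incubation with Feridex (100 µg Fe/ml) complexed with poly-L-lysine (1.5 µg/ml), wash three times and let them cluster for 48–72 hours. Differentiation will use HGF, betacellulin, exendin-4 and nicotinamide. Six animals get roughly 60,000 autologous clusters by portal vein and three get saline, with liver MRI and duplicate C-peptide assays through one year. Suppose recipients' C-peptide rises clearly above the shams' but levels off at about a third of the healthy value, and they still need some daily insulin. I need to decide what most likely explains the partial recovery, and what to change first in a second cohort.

Let's begin with what C-peptide tells us. It reflects the number of surviving beta cells multiplied by what each secretes under the conditions of sampling. With no working graft, recipients would resemble shams, so we can credit the rise to the infusion. Injected insulin contains no C-peptide, though it can suppress secretion by lowering glucose. We should compare at matched glucose, but a continuing need for insulin tells us the shortfall is real.

Could the iron have spoiled differentiation? We do label before differentiating, and every graft is labelled, so the shams cannot answer that. However, to explain the plateau, iron would have to remove roughly two thirds of the output. Dextran-coated iron oxide is largely held in endosomes, and this sort of loading is generally compatible with viability and insulin secretion. A large effect is unlikely, and a labelled versus unlabelled split of one preparation would check it cheaply.

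Now let's weigh cell number against quality. For a monkey of roughly 3 to 5 kg, we are giving 12,000 to 20,000 clusters per kilogram, a respectable dose if they were full-sized, mature islets. But cells expanded through eight passages and given these four factors typically yield only a minority of insulin-positive cells, with much less insulin than adult beta cells. Portal infusion then loses a further share to clotting, inflammation and hypoxia. MRI cannot separate these causes, because it sees iron whether the cell holding it is mature, immature or dead.

Our likeliest explanation is too little functional beta-cell mass, chiefly from incomplete differentiation and compounded by early engraftment loss. We should first improve maturation, comparing earlier passages and longer differentiation, and set the dose by insulin content and glucose-stimulated secretion relative to native islets. More clusters or a second infusion would come next. We can keep the Feridex.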